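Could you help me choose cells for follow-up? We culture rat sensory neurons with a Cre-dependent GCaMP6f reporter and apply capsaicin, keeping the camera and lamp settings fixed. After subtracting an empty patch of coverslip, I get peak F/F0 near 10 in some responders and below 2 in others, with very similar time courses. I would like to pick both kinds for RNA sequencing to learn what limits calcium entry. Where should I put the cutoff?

Hold off on the cutoff until you have plotted each peak ratio against its background-subtracted resting brightness. Similar time courses make weak reporter expression worth excluding first. Your subtraction leaves autofluorescence, A, beside resting GCaMP fluorescence, G, so a true fold change R would measure 1 + (R − 1) × G/(G + A). Very faint neurons could look severalfold less responsive with identical calcium signals.

Confirm the timing by measuring time to peak and half-width, and inspect noise and bleaching. Faint, noisy, fading cells favor low expression. Unusually bright small responders suggest high resting calcium. Comparable baselines or altered kinetics would support pursuing physiology.

Stain sister coverslips for GFP and a neuronal marker, and measure A in reporter-negative neurons. The evidence comes from a little work in chromaffin cells, with the mechanism unproven, so your own controls should decide.

If the split follows dimness, report the brightness groups separately and make no claim about calcium entry. Choose neurons for sequencing only among comparably bright cells well above A, or obtain more uniform labeling first.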